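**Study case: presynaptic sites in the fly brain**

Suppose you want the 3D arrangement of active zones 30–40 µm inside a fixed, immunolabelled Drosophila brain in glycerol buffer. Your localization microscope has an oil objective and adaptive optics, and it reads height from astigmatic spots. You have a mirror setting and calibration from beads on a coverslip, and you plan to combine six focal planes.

The telling detail is that a coverslip setting would be used tens of micrometres deep with an oil objective.

**1. Why does that matter if aberrations are corrected?**

In glycerol-mounted rat cortex, fixed astigmatism loses axial information at such depths even with correction and a close index match. The difference between a spot's x and y widths changes too little with z, so planes cannot be merged.

**2. How is the information restored?**

Leave the correction on and raise the astigmatism with depth. Simulate your own system's point spread function at each depth, and pick the amplitude that leaves the curve of width difference against z unchanged.

**3. Is success certain in a fly?**

It is dependable to 50 µm in fixed, stained rat cortex with a 1.49 NA objective. In flies it is worth trying, with a check. Using correction and the fixed setting, step tissue-embedded beads through known z positions near the coverslip and at 40 µm, allowing for focal shift. If the deeper slope is clearly flatter, switch to the simulated amplitudes.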